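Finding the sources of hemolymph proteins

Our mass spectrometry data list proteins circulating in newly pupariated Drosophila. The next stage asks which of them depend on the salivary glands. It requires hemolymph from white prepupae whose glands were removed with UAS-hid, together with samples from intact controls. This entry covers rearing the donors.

1. Cross UAS-hid to GawB-derived hsp70-Gal4, which is active in larval glands without heat shock. Avoid AB1, C147, T155 and 34B, which leave no living donors, probably through killing other tissues.
2. Maintain 25°C and never reach 30°C, because heat can spread expression throughout the body.
3. Give both groups fresh, moist yeast paste, because soft food lets glandless larvae pupariate.
4. Verify gland loss with nuclear GFP against reporter-only controls, since remnants could still secrete proteins.
5. Check yield and timing before booking the spectrometer, as neither is established.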